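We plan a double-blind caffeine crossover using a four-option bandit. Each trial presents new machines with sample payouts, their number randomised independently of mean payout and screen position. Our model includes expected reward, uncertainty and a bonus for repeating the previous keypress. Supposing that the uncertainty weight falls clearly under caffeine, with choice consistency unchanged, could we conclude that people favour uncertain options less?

Many would ask about experimenter expectations, but your blinding addresses those. What catches my eye is the one-trial limit on repetition, because a model with the wrong built-in shape charges the mismatch to its other terms. In genetic screens, for example, forcing strain depletion to scale with generations can invent differences between conditions.

For repetition to pose as uncertainty avoidance, however, past choices must predict which options are uncertain. They do in a restless bandit, where choosing an arm makes it better known. There, a drug that weakens older habits can mask reduced exploration, so one fits a decaying choice trace with drug shifts on weight and update rate.

Your machines are new on every trial, and their uncertainty is assigned at random. A favourite key is no likelier than any other to select a well-known machine. Keep the previous-keypress model, report the shift with its interval, and read it as reduced preference for uncertain options.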